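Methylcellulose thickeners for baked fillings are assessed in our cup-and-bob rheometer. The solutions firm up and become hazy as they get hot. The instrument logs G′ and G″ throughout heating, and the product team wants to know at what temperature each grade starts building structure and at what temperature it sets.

The customary test takes the G′ rise on one quick ramp as setting, which confuses early association with gelation and leaves the temperature error unknown. The following steps come from another associating polymer, and results vary between labs, so validate them on methylcellulose in our fixture.

1. Above all, compare several heating rates spanning 0.2 to 2 °C/min. Quick heating can lower the apparent onset, plausibly through a slow-warming sensor, while sample lag or slow association can raise it.
2. Accept only the slow range in which onsets agree. If they still drift, reduce the rate, since the value still depends on the procedure.
3. Put a thermocouple in the liquid during a check run. This separates a thermometer offset from the polymer's own kinetics.
4. Start every run with unheated solution, because structure lingers after cooling.
5. Confirm that the onset holds over 1–30 rad/s, and treat it as pre-gel, because it may precede both setting and haze.
6. Assign setting from constant-temperature frequency sweeps. At the gel point, tan δ is flat across frequency, whereas the simple modulus crossover can miss it.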